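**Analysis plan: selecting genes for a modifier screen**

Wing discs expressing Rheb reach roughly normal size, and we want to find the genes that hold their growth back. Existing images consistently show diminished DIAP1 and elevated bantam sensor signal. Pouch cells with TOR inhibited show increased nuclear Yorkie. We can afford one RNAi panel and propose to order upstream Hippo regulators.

The order will wait until we know whether Rheb reduces Yorkie activity. High TOR can lower both survival factors without detectable Yorkie inhibition, so this panel could target the wrong pathway. The nuclear staining adds no support, because TOR inhibition can increase nuclear Yorkie while reducing its binding and output.

We will first assay fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer alongside DIAP1 protein, requiring each reporter to respond to Yorkie knockdown. Conflicts will trigger chromatin immunoprecipitation using 150–200 discs per genotype and IgG, unrelated-locus and knockdown controls.

If reporters decrease, ideally with lower occupancy and unaffected unrelated genes, we will buy the Hippo panel. If they hold steady, we will choose regulators of apoptosis and post-transcriptional control. We expect the latter, although evidence is limited and the mechanism is unknown.

Before screening on size, we will stain for active caspase and restore DIAP1 or bantam at levels that produce no overgrowth alone. Enlargement of Rheb discs would support cell death as the restraint.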